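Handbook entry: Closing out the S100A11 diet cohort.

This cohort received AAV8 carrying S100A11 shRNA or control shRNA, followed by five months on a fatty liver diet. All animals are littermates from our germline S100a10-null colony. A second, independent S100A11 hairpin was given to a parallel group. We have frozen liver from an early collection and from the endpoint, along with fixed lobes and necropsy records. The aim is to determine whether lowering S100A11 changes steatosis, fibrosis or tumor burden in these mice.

Use the standard comparison of knockdown against control. In mice that make S100A10, prolonged S100A11 knockdown can partly deplete that protein without lowering its mRNA, which may exaggerate a fibrosis benefit or hide tumor protection. This colony has no S100A10 to lose in any group. The treatment cannot act by that route, so an S100A10-only group or a rescue would add nothing to this question.

1. Match each sample to its animal and routine genotyping record, then code the samples. Coding keeps expectations from influencing the scores.

2. Measure S100A11 by RT-qPCR and western blot in the early livers. Normalize to reference genes or total protein, then divide by the control mean. This confirms that each hairpin worked.

3. Repeat those measurements in the endpoint livers. Silencing can weaken considerably over a few months, which affects how much a negative result means.

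4. Quantify lipid droplets and collagen staining in the same lobe of every mouse. Average the fields within each animal, because the mouse is the experimental unit. Base the conclusion on the endpoint, since fat may take months to respond.

5. Record tumor number and tumor volume separately, because one can change while the other does not.

6. Compare each hairpin group with the control. Agreement between independent hairpins makes an ordinary off-target effect less likely.

7. Report consistent differences as effects of S100A11 knockdown in S100a10-null mice. Naming the background tells readers where the conclusion applies.

If the project later moves to mice with intact S100a10, check that protein in the treated livers. Evidence for its secondary loss is limited, and labs have mixed results on how it affects liver fat. For the present cohort, proceed with the analysis above.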